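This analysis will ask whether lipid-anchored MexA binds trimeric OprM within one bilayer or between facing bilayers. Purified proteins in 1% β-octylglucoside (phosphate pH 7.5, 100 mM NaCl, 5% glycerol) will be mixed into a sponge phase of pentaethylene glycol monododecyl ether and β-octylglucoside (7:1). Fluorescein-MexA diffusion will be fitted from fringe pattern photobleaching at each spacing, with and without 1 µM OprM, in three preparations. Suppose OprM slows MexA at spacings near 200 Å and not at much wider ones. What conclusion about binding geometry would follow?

Slowing near 200 Å that disappears at wider spacings will be read as binding between facing bilayers. Partners in one bilayer could meet however distant the next membrane was. Indeed, at a fixed 1 µM, swelling the phase concentrates OprM in the remaining membrane, which should favour that kind of binding.

This reading could fail if the surfactants unfolded or reshaped the proteins enough to create an artificial association. However, both are mild and nonionic, the bilayer offers a roughly membrane-sized hydrophobic core for the OprM barrel and MexA lipid anchor, and the large periplasmic domains remain in buffered water. The surfactant composition is also the same at every spacing, so damage would not readily switch binding off as the gap widened. Nonspecific aggregation would have little reason to favour 200 Å, which is about the distance expected for these two elongated proteins meeting end to end.

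The straightforward reading therefore holds: MexA and OprM bind from opposing bilayers, forming a bridge of roughly 200 Å.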